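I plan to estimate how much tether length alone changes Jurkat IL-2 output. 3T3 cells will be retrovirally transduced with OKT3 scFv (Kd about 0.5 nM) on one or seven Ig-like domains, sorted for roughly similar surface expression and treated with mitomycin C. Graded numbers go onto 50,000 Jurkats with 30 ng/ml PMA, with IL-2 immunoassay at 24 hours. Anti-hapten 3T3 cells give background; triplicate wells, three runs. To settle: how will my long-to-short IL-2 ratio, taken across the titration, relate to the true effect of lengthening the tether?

The signal begins with scFv on the fibroblast surface. Some could be lost after sorting through expression drift or cleavage, and a seven-domain stalk offers more places to cut. Such loss would exaggerate the effect of length. However, folded Ig domains are fairly protease resistant, the cells keep making protein after mitomycin C, and shed monovalent scFv would be dilute and barely stimulatory. A severalfold density difference could matter, but the modest mismatch expected after sorting should only blur small effects. Staining on the assay day would show its size.

The scFv next engages CD3. Adding fibroblasts increases the number of Jurkats in contact without changing ligand density within each contact. With subnanomolar binding and PMA support, even a less efficient tether may trigger most contacted cells, so the two constructs could look alike throughout the titration. That would still be the true effect on IL-2 output for this ligand at this density. It would mislead only if read as triggering efficiency per receptor or extended to weak ligands.

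Secreted IL-2 could then be consumed, degraded or left on plastic. Jurkats have little high-affinity IL-2 receptor compared with activated primary T cells, 3T3 cells are not a meaningful sink, and serum limits adsorption. Any proportional loss, including IL-2 still inside cells at harvest, largely cancels. Distortion would require substantially different fractional losses between arms, which is unlikely over 24 hours.

The long-to-short ratio should therefore be a fair estimate of the true effect under these conditions, without a large systematic bias. It is best calculated after subtracting the anti-hapten background at each cell number, using points on the rising part of the curves and within the immunoassay range. Given the high affinity, the long tether will probably retain substantial activity, and a ratio near one would be credible.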